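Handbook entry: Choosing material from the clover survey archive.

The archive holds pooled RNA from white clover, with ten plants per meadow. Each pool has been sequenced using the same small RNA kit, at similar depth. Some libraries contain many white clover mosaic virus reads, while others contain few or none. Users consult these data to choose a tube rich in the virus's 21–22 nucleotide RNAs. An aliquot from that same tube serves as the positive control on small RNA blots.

Read counts mislead when they are used to count infected plants, because an infected plant may make very little viral small RNA. That question requires RT-PCR of all pools, followed by tests of individuals. Here the small RNA in the tube is itself the thing wanted, so choose directly from the reads.

1. Map each library to the virus and count the matching reads of 21–22 nucleotides, since these are the molecules the blot should detect.
2. Divide by total reads and multiply by one million, so that differences in depth do not affect the order.
3. Choose a high-ranking pool with plenty of reads complementary to the probe, because reads are unevenly spread along the genome.
4. Pass over pools with few reads. They are poor choices however many of their plants were infected, so individual RT-PCR would not change the decision.
5. Run one trial lane, because library preparation has sequence biases and stored RNA can degrade. If the band is clear, freeze single-use aliquots.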